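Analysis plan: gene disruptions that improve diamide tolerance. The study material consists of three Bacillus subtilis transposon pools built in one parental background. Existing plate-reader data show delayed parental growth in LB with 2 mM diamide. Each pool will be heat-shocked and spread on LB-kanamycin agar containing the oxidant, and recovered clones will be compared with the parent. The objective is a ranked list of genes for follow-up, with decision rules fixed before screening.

**Plate dose.** This will be determined on agar before screening. The broth dose could be tenfold too high, probably because cultures deplete diamide collectively while isolated cells remain exposed. Fresh plates at 0, 50, 100, 200, 300 and 400 µM will match the screen's pretreatment, antibiotic and inoculum. We will adopt the dose giving discrete colonies without satellites at 40 hours. About 200 µM is a provisional expectation, and twofold errors can produce satellites or empty plates. Growth on controls alone will prompt a lower dose and will not count as evidence that tolerant mutants are absent.

**Coverage.** Antibiotic-only CFU/mL × mL per plate × plate count will give an upper bound on independent insertions.

**Ranking.** Colonies picked at 16, 24 and 40 hours will all be retested at equal inocula in 2 mM broth for 30 hours, alongside at least three parental wells per plate. Those reaching OD600 0.5 more than one standard deviation before the parental mean will be ranked by mutant-to-parent time ratio.

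**Confirmation.** Mapped genes will require clean deletions tested at several doses.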